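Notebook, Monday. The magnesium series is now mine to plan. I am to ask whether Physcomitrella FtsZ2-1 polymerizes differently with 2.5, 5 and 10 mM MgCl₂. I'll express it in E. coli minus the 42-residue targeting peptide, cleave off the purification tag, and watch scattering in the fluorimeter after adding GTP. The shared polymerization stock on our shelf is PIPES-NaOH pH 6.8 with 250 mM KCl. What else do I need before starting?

A scattering trace rises whenever protein gathers into larger particles, whether filaments or clumps. Moss FtsZ2-1 made in E. coli clumps at neutral pH or below and in higher salt, so the shelf stock would give me precipitate. Its sodium also inhibits the protein.

I therefore need different solutions from lysis onward. I'll purify in 50 mM glycine-KOH pH 9.5, 150 mM KCl, 1 mM MgCl₂ and 5% glycerol, including 0.5 mM GDP for stability while the tag comes off.

My reference reaction will contain 7.5 µM protein, 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. I'll start it with 2 mM GTP at 25 °C and read at 350 nm. A lag is normal, and I mustn't try to shorten it with acid or extra potassium.

The other two magnesium levels depart from the working recipe, so I'll spin those without GTP and measure what stays dissolved. I'll compare curves wherever the protein remains soluble and negative-stain electron micrographs show filaments only with GTP.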